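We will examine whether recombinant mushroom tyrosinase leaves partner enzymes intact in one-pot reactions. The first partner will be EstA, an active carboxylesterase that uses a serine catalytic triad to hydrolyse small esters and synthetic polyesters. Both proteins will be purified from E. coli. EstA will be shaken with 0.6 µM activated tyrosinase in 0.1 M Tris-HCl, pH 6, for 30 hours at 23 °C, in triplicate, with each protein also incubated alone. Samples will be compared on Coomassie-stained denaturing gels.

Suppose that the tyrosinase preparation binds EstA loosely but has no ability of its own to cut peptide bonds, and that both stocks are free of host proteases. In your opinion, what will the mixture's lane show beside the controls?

A new, smaller band would require something in the tube to cut peptide bonds. With tyrosinase and host proteases excluded, one candidate is EstA itself, whose catalytic triad resembles that of a serine protease. However, amides are far less reactive than esters, and esterases generally lack the features needed to position and cleave a polypeptide. Several percent of EstA would have to be cut to show with Coomassie. Loose binding is very unlikely to create that activity, even over 30 hours, and any independent self-cleavage would also appear with EstA alone.

Tyrosinase could instead oxidise exposed tyrosines to quinones, which can cross-link proteins. Substantial cross-linking would weaken the EstA band and add material above it. Tyrosines in compact, folded proteins are usually poor substrates, though, and no small phenol is present to mediate the reaction, so a faint upper band or smear is the most that seems likely.

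The mixture's lane should therefore look essentially like the two controls superimposed: full-length EstA at about its control intensity, a modest tyrosinase band and no new fragments. The loose complex will dissociate in SDS and give no band of its own.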